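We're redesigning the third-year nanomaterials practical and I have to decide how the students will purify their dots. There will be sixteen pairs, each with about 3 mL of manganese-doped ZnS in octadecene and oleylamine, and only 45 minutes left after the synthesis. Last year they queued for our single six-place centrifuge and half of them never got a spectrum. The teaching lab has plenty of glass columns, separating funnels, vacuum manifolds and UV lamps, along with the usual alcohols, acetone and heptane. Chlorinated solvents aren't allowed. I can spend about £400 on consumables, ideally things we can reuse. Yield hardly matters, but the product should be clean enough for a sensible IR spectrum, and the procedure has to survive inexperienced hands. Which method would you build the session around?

I'd precipitate the dots onto Celite and wash them on your vacuum manifolds, so everyone works at once. Celite and sixteen reusable fritted barrels should fit your budget. Allow about 30 minutes:

1. Stir 1 mL of cooled crude with 0.5 g of Celite and 10 mL of 1:1 acetone/ethanol.
2. After five minutes, filter through a 1 cm Celite pad.
3. Wash with three 5 mL portions of acetone to remove octadecene, then briefly pull air through.
4. Elute into a clean tube with 3 mL of heptane, following the orange emission under UV.
5. Dry a few drops on the ATR crystal. Bands near 910 and 990 cm⁻¹ reveal leftover octadecene.

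Rehearse with your own crude, adding more antisolvent if the waste glows orange. Keep that product as a spare, and reserve the centrifuge for rescues.

A reusable alternative is 12 mL of fine octadecyl-silanized glass beads per mL of crude. Load with methanol so the oil and dots coat the beads, since precipitated dots won't stick. Wash with methanol, then briefly ethanol, and elute with heptane. It's untested on your dots, so check for glowing beads and an acceptable IR first.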